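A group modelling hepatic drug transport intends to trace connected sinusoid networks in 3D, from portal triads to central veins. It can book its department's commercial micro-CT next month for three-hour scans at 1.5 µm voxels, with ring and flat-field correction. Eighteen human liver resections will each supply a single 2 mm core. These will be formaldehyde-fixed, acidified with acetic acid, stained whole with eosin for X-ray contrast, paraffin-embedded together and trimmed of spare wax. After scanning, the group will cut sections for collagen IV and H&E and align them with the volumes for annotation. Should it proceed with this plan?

The dimensions are plausible. A portal triad lies roughly half a millimeter to a millimeter from a central vein, so a 2 mm core should often contain a complete path, and an open sinusoid of 5 to 10 µm spans several voxels. Trimming the wax and correcting rings and flat field deal with the obvious imaging nuisances.

Tracing, though, requires the lumen to stay distinguishable from the hepatocyte plates along its whole length. Acidified eosin binds protein, which should make hepatocytes bright against empty, wax-filled channels. But these are resection cores with no perfusion described. Some sinusoids will have collapsed, and others will hold red cells and fixed plasma, which also take up eosin. A blood-filled stretch could look much like the tissue beside it. Paraffin processing adds shrinkage, and the scanner's true resolution will be coarser than its voxel size. The volumes could therefore show convincing portal tracts and veins while the fine network is broken or falsely joined. Even scattered errors of that kind could change the routes in a transport model.

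The later collagen IV and H&E sections would identify sinusoids in particular planes, but annotation cannot restore connections that the scan never recorded between them. Enough lumens may remain open for the method to work, but the settings alone cannot establish that. And because each resection supplies one core and all are embedded together, the group would find out only after committing every specimen.

I would hold the batch in fixative and first take one core, or a comparable human offcut, through the entire procedure, including the three-hour scan. The test is whether segmented channels run from triad to vein and match the sinusoids in the aligned sections, including narrow and blood-filled ones. If they do, the group should process the rest as planned. If they don't, it should keep the remaining cores out of wax and move to fluorescent labeling of the sinusoid walls with clearing and confocal imaging, which does not depend on an empty lumen.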